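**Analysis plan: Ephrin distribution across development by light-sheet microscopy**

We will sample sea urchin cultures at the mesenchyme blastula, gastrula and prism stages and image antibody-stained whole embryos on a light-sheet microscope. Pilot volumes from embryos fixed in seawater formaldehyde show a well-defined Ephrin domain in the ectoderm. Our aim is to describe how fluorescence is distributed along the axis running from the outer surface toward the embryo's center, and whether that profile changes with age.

**Rationale.** All measurements will use newly collected embryos fixed in PEM. Seawater formaldehyde, ordinary buffered formaldehyde and methanol lose the basal cytonemes that hold most Ephrin signal, although the ectoderm still stains well. The pilot volumes could therefore truncate profiles by up to 15 µm and will serve only to identify the expressing tissue.

**Procedure.**

1. We will freshly prepare 4% formaldehyde in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8), which probably protects projections by chelating calcium and stabilizing the cytoskeleton.
2. Live embryos will be concentrated and drained thoroughly, since seawater contains about 10 mM calcium.
3. They will settle in at least 20 volumes of fixative for 20 minutes at room temperature, followed by gentle PBS washes.
4. Before using antibody, we will compare phalloidin-stained spares fixed in PEM, PEM with 0.2% Triton X-100, and seawater formaldehyde. We will adopt the condition that retains long basal projections and an intact blastocoel. Overall shape will not count as evidence of preservation.
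5. Every stage will be fixed identically, blocked, and stained for Ephrin and actin.
6. Volumes will show the ectoderm in profile with at least 15 µm of underlying blastocoel. Because threads 0.1–0.2 µm wide may be faint by light-sheet imaging, we will also examine siblings by confocal microscopy, locating the basal surface with DIC.
7. We will plot background-subtracted intensity against distance from that surface. Ephrin-positive threads must also contain actin. Ventral ectoderm, which has cytonemes without Ephrin, will be the negative control.
8. Live Lifeact-GFP embryos will be used to check for projections at each stage before fixation.

**Limits.** Support for PEM and the 20-minute duration is qualitative and concerns one ligand in one species. The remaining conditions follow general practice, hence step 4. The profiles will not establish whether signaling requires cytonemes.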